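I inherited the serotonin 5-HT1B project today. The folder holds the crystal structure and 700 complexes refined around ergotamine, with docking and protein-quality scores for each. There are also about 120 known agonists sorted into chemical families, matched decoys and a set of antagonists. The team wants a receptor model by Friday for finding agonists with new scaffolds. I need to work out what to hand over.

I am tempted to sort by ligand RMSD and insist on the salt bridge. But ergotamine gets deleted before screening. A cavity formed around a flipped or unanchored pose might suit other agonists, and a near-perfect pose might leave something worse than the crystal. So I need variety and a benchmark, with no pose filter.

First I'll put both scores on a common scale and direction, sum them equally, and keep about 25. I can't assume the top one screens best.

Next I'll fingerprint those and the crystal, residue by residue: hydrophobic, aromatic, ionic by charge sign, and strong and weak hydrogen bonds by donor or acceptor. Hierarchical clustering will use Jaccard distance, 1 − (common interactions / interactions found in either). I'll try 0.6 and move the cut until the dendrogram gives a handful of groups.

The crucial part is carrying forward the best scorer from every group, however strange it looks, singletons too. If time permits, small clusters go in whole, since a lower-ranked member could win.

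After locking away some agonists, I'll dock the remainder, the decoys and the antagonists into each candidate and the crystal, three times, retaining each compound's best result. I need two curves per model, agonists versus decoys and agonists versus antagonists. Each plots true-positive rate against the square root of false-positive rate. Its area A becomes 100 × (A − 1/3)/(2/3), putting chance at zero.

I expect a bias toward ergolines, which would do little for new scaffolds. So I'll calculate family enrichment at 1%, 5% and 10%, as the share of the family found over the share of the library taken, and see whether one family drives any improvement.

I'll hand over whatever best covers our chemistry, possibly the crystal. This approach rests on limited retrospective evidence, so the locked-away agonists are my real check. If an odd pose wins, I won't claim that ergotamine binds that way.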